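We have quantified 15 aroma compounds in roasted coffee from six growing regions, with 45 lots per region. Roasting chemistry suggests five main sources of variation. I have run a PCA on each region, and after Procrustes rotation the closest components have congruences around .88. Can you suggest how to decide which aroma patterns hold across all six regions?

An .88 is weak evidence against sharing. Each regional PCA fits its own noise, so identical patterns frequently miss the customary .95.

Autoscale within regions, then fit all six at once by alternating least squares as Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with uncorrelated, unit-variance scores Fᵢ, common loadings C, and regional loadings Bᵢ. Keeping five components overall, enlarge C from zero columns to five, refitting each time. Stop before explained variance falls markedly, and report C as shared. Similar regional patterns can masquerade as common, so inspect the solutions on either side.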